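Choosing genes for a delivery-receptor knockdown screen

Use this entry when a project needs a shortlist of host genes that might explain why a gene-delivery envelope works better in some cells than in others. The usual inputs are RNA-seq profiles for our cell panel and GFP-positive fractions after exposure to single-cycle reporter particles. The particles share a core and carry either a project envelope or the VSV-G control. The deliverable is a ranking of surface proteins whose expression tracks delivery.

A green cell arises when an envelope gets the particle inside and the cell then supports the core. VSV-G signal depends on both events too, so it cannot serve as a pure measure of core support.

1. **Collect every envelope on every line.** Include VSV-G failures, which may be excellent hosts for the project envelope. If there are few envelopes, add a broadly active control that uses another receptor.
2. **Set a threshold for each line.** Use replicate wells of dose-matched envelope-free particles, because background varies between lines.
3. **Retain lines where any envelope reproducibly passes.** This is the key decision. Even a project envelope establishes that the core works, so negatives with other validated stocks point to entry blocks.
4. **Reread negatives later, for example at 72 hours.** Signal can lag. Leave wholly negative lines out of the ranking as unresolved, since locating their block takes an independent entry assay.
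5. **Dilute saturated conditions tenfold, or further if needed.** Saturation hides differences.
6. **Score envelopes individually.** From positive fraction p, obtain m = −ln(1 − p), then T = (m − m_background)/v for stock volume v. At equal cell numbers, use log10(T_line/T_reference), with the same stock on a fixed susceptible line. Record nondetections as upper bounds.
7. **Rank genes against those scores, allowing for the bounds.** Analyse VSV-G in parallel. Using it as a denominator would turn a tenfold VSV-G entry deficit into a tenfold apparent gain, promoting genes unrelated to your envelope.
8. **Verify lines that admit only one envelope.** Use a blocking antibody or receptor knockdown. Evidence for VSV-G-specific blocks is indirect and comes from a few lines exposed to replicating VSV, so its extension to our particles deserves checking.

The shortlist concerns entry and does not establish where an envelope's parent virus can replicate.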